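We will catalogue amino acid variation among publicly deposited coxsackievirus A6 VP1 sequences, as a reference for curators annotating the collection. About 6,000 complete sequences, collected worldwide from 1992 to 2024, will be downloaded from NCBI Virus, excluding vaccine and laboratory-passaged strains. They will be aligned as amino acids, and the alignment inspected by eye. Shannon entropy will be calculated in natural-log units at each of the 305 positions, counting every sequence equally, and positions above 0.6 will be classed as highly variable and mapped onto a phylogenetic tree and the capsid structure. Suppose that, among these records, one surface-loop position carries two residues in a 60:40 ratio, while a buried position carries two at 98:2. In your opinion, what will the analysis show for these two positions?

Shannon entropy at a position is the negative sum of each residue's frequency multiplied by its natural logarithm. For the surface-loop position, this is −(0.6 ln 0.6 + 0.4 ln 0.4), or about 0.673. For the buried position, it is −(0.98 ln 0.98 + 0.02 ln 0.02), or about 0.098. A position with two residues can reach at most 0.693, and it exceeds 0.6 once the minor residue makes up about 29% of the sequences.

The main concern is uneven sampling. Public collections contain many closely related sequences from heavily studied outbreaks and regions, so a 60:40 split could reflect a single substitution inherited by a frequently sequenced lineage. Reweighting by lineage could plausibly move that position below the threshold. This would matter if the aim were to estimate worldwide frequencies, mutation rates or selection. Here, however, the aim is to describe the deposited collection for its curators, and the ratios are given for those very records. Counting each sequence equally measures the intended quantity, and the tree will show whether the variation follows one clade or recurs in several.

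Sequencing or alignment error is a smaller concern. The loop position would need more than 600 of its roughly 2,400 minority calls to be wrong to fall below the cutoff, which is implausible for an inspected alignment of one serotype's VP1. Errors could contribute to the roughly 120 minority calls at the buried position, but removing them would only lower an already low score.

The analysis will therefore class the surface-loop position as highly variable, at about 0.67, and map it onto the tree and capsid structure. The buried position, at about 0.10, will fall well below the threshold and appear largely conserved among the deposited sequences.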